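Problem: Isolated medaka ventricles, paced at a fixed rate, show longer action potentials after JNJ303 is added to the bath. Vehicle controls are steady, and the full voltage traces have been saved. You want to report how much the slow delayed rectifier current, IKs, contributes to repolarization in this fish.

Solution: Establish which current changed first. JNJ303 barely blocks zebrafish IKs channels yet prolongs zebrafish action potentials, probably through another target. Medaka needs its own check.

For each heart, subtract the duration at 25% repolarization from that at 80% (APD80 − APD25). IKs block should lengthen this late interval. Next, block the rapid delayed rectifier, IKr, with E4031, let the duration settle, and add JNJ303 on top. Prolongation should grow because repolarization now depends more on IKs. Credit IKs only if both tests pass and voltage clamp confirms block of medaka channels.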